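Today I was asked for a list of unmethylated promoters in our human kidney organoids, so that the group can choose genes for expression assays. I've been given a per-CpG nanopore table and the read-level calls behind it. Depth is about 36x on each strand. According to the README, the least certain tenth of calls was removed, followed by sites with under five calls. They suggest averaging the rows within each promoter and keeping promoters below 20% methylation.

Those averages depend on which CpGs got a row. I'd expect nearly all to qualify at this depth if rejections were random, but uncertain calls cluster by site. Perhaps a tenth of island CpGs are absent, apparently mostly unmethylated ones. That could lift a promoter over 20% and wrongly keep it off my list.

So I'll first rebuild total counts N and retained counts V, using the same global cutoff and strand handling. My loss measure is the number of sites with N ≥ 5 and V < 5 over all sites in the region. I want it for each promoter, for islands, by GC bin, and for promoters on either side of 0.6 observed-to-expected CpG. Sites with N < 5 get their own column.

Then I'll remake the list without survivors whose (N − V)/N exceeds 0.1. Promoters that switch sides or have large gaps need a second caller or bisulfite data. I can't assume that turning the filter off is safe.

The evidence for that tenth is slim, so I'll quote only my own counts.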